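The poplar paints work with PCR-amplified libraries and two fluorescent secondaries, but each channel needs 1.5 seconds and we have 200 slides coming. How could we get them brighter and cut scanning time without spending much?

If you're hybridising the PCR product directly, add the reverse complements of your two secondaries. Both probe strands bind the chromosome, giving four different flank sequences, and two secondaries cover only half of them. Premix all four in the same dye at 10 µM, add 1 µl per slide and denature with the probe. They can pair in solution, but enough should reach the flanks to brighten the paint. Each colour needs its own flanks and secondaries.

Other cheap gains apply even if your probe is single-stranded:

- Try 2 × 2 binning today, which should at least halve the exposure if the chromosomes remain resolved.
- Order secondaries labelled at both ends for up to twice the signal.
- Find spreads in DAPI at low magnification and image only those.

The gain needs checking in poplar, so compare two and four secondaries on a few slides at 500 ms, then make one batch for all 200. If they're still dim, add bridge oligos carrying several secondary binding sites.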